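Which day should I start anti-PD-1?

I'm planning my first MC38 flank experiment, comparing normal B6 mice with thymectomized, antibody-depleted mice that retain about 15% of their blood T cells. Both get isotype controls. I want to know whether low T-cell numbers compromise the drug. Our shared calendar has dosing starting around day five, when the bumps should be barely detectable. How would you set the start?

A growth response depends on starting burden as well as immunity. Barely palpable MC38 can respond despite severe lymphopenia, so day five could hide a deficit.

Schedule by size. Labs get conflicting results with bigger tumors, so test antibody against isotype in intact mice at several volumes, including 100–200 mm³. Compare your hosts at the biggest that responds, going harder if they benefit equally. If advanced tumors resist even in controls, add chemoradiotherapy beforehand, verify that controls now benefit, and claim nothing beyond that regimen. Book the size pilot first.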